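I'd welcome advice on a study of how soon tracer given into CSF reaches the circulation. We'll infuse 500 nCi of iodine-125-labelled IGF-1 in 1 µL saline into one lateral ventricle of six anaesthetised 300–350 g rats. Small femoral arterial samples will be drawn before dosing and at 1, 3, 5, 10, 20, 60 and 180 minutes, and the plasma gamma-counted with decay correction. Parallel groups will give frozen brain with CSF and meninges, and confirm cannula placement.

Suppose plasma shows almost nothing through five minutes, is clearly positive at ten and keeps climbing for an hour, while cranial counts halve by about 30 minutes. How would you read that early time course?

Plasma concentration reflects entry minus removal, so the detail to weigh is whether kidneys and other organs could erase an early arrival. They would have to remove nearly everything for five minutes and then allow tracer to accumulate. At tracer doses, however, removal is roughly proportional to concentration, so it lowers the curve without creating a delay. Faster clearance would actually make plasma follow the input more promptly. Free IGF-1 also lasts minutes in blood, and much of it joins binding proteins that extend this to hours.

As a rough check, if tracer entered blood from the outset at the rate implied by a 30-minute cranial half-time, about 11% of the dose would have arrived by five minutes and 21% by ten. The five-minute sample would then be at least half as high as the ten-minute one, and clearance would only bring them closer. Almost nothing followed by a clear signal doesn't fit that.

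I would read this as a real lag of about five to ten minutes before appreciable tracer reaches the circulation. It fits the time needed to flow through the ventricles to the cisterns and drain by lymphatic and venous routes, with little immediate transfer into blood near the injection site. The climb to an hour means entry is still outpacing removal, and the falling cranial counts show the source emptying over the same period.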